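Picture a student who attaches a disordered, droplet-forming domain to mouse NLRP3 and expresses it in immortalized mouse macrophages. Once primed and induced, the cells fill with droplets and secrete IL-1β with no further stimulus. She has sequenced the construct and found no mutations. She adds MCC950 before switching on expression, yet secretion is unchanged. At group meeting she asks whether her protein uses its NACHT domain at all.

It may well use it. MCC950 keeps NACHT closed, and crowding NLRP3 onto a scaffold probably loosens that closed shape, although nobody should mistake this inference for a structural measurement. An intact binding site and early dosing therefore cannot guarantee inhibition. She should titrate drugs that act differently, such as oridonin and CY-09, at doses that spare a trimerized pyrin domain lacking NACHT. She should also disable ATP binding with a Walker A mutation. If those drugs suppress secretion and the mutation abolishes it, her droplets still signal through NACHT despite resisting MCC950.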